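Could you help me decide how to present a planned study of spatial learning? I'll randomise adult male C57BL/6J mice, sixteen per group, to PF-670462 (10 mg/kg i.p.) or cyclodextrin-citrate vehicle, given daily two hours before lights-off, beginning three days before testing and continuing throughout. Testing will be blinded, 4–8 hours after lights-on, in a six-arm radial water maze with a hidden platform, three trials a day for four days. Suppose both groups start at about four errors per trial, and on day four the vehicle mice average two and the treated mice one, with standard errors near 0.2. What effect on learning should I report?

The maze score counts wrong arm entries, so it can fall because a mouse remembers the location, searches more systematically or simply enters fewer arms.

A mouse with no spatial knowledge that never revisited an arm would average about two errors among the five arms other than its start arm. The vehicle mean is compatible with that strategy, but a mean of one is clearly better. Floating could also lower the count, but it would have to halve errors on day four while leaving initial scores unchanged. Testing occurs 18–22 hours after dosing, when little of this short-lived drug should remain, so sedation is unlikely. Ordinary latency records and the usual scoring of inactivity would expose it.

PF-670462 also inhibits casein kinase 1δ/ε and delays the circadian clock, so the groups could be tested at somewhat different internal times. However, the light cycle opposes the daily delay, and this dose is modest. A shift of an hour or two would leave both groups well within their rest phase during testing. Moving the treated mice into their active phase would take a much larger displacement. Altered rhythms or sleep might contribute to a benefit, but that would be a mechanism of the treatment's effect.

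The day-four difference is one error per trial, with a standard error of about 0.28 and an approximate 95% confidence interval of 0.4 to 1.6.

The result should be reported as improved spatial learning in the radial water maze under this dosing schedule. From equal starting scores, treated mice improved by about three errors versus two for vehicle, finishing with about 50% fewer errors. The full learning curves and treatment-by-day analysis should accompany that figure, without a claim that the benefit is independent of the clock or holds at other times of day.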